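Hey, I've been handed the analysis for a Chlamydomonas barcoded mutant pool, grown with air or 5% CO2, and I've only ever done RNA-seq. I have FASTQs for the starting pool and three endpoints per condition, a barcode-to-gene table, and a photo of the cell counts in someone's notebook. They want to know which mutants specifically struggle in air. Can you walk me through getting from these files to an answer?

This is much like RNA-seq, with barcodes in place of transcripts. The main differences are that each barcode represents one mutant, and depletion depends on how many generations the pool grew.

1. Type up the notebook counts and calculate doublings per culture as log2(final/starting density), summed across any dilutions. Confirm the light level and medium, since acetate can mask a CO2 requirement.

2. Inspect a few reads, trim the constant flanks with cutadapt, and count exact matches to your table. No genome alignment is needed. If few match, try the reverse complement and check which end of the cassette was sequenced.

3. Keep barcodes with roughly 50 or more starting reads, retaining those that fall to zero later. Check replicate agreement on log counts and by PCA.

4. Run DESeq2 or edgeR on the barcode counts, contrasting air with CO2. Also calculate each condition's log2 change from the start, so you can recognize mutants that are sick everywhere.

5. Plot those two changes against each other and fit a loess curve. You want mutants near zero in CO2 but well below the trend in air. The CO2 cultures probably doubled more, which the direct contrast ignores. Compare changes per doubling only if the trend is straight, with a slope matching the ratio of doublings. Depletion can level off, for example near zero counts, and dividing then makes generally sick mutants look specific to the culture that doubled less. If the trend bends or has a different slope, rank mutants by their distance below it, remembering that this can hide a real effect shared by many mutants.

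6. Start with an FDR below 0.05 and at least twofold depletion in air, keeping mutants that also fall below the trend. Then group by gene, favoring confidently mapped insertions in exons or introns over 3' UTRs. Two or more independent mutants agreeing is strong evidence. Single alleles are provisional because these strains often carry other mutations, and two barcodes from one strain count only once.

7. Look for known carbon-concentrating genes such as CIA5, LCIB and CAH3. If they're represented but none drop, question the growth conditions or sample labels.

Hand back the plot and a ranked gene table showing both conditions' changes and the number of supporting alleles. The best candidates can then be confirmed by spot tests on minimal plates in air and CO2.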